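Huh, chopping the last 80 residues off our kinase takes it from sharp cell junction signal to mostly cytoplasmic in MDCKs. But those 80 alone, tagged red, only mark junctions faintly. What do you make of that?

The tail probably contains a real but weak junction-binding site that needs dimerization or a second contact elsewhere in the kinase.

- I'd first add a leucine zipper to the tail and, separately, extend it to 150 or 200 residues. Zipper rescue suggests avidity, while rescue only by extension suggests a clipped domain or second site.
- Excess fragment may mask junction signal, or endogenous kinase may outcompete it. Compare junction-to-cytoplasm ratios in dim cells, then try a knockdown that spares your construct.
- The red tag may interfere or get cleaved. Blot for it, and try the tag from your full-length construct.

Use equally mature monolayers, a ZO-1 or E-cadherin costain and a free red tag control, since touching cell edges can mimic faint enrichment.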